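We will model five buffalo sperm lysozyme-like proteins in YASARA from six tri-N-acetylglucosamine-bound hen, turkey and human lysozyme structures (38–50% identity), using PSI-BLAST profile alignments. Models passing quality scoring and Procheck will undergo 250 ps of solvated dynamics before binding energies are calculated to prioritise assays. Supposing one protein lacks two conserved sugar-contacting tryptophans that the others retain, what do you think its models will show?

Let's separate what the templates supply from what the sequence supplies. The templates give us the backbone and the starting sugar pose, while the target sequence determines which side chains line the cleft.

Could we just be looking at our choice of templates? For that to mislead us, the real protein would need a substantially different cleft, or the alignment would have to slip around the binding residues. At 38–50% identity, in a compact fold anchored by conserved disulfides, profile alignments should be dependable. Some loops will be uncertain, but we can check that the cysteines and flanking residues line up, and no template will put back a missing tryptophan.

Now we remove the two indole rings. If they correspond to hen Trp62 and Trp63, for example, we lose a stacking surface and hydrogen bonds to the sugars. The replacements matter, because tyrosine can preserve stacking, as it does at the Trp62 position in human lysozyme, whereas small or polar residues cannot. We should also remember that 250 ps relaxes local contacts but is usually too short for a sugar to leave. That limits what retention of the ligand means, without hiding the lost contacts.

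We should therefore expect a normal lysozyme fold with acceptable quality scores and Procheck statistics, and the trisaccharide still in a somewhat more open cleft. It should make fewer contacts and give a less favourable binding energy, probably the weakest of the five unless the replacements are aromatic. We would rank it as the likely poor binder and assay it beside one that retains both tryptophans.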